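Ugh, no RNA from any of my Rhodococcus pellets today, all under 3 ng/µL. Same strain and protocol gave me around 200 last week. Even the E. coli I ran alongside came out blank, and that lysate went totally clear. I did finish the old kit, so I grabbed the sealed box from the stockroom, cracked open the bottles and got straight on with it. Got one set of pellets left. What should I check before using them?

My bet is that the ethanol never went into the new wash buffer. It usually ships as a concentrate (RPE in RNeasy kits), and without ethanol it washes your RNA straight off the column. Your E. coli lysed and still gave nothing, which points to a loss at binding or washing.

Keep the pellets at -80 °C and check these in order:

1. Read every wash bottle's label, since some kits have two concentrates. Add the stated volume of 96 to 100% non-denatured ethanol, reduced in proportion to any concentrate you've used, then mix, tick and date the lid.
2. Check the ethanol used for binding. Most kits need it mixed into the lysate before loading. If yours calls for 70%, make it fresh with RNase-free water.
3. Compare the new box with your protocol. Confirm that it's the same kit with the same columns, and warm any buffer containing crystals as the handbook directs.
4. Add reducing agent to the lysis buffer if required, typically 10 µL of beta-mercaptoethanol per mL. Leaving it out wouldn't explain total blanks, but it's easily missed with a new kit.

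Then run one fresh E. coli pellet through the corrected kit. If the yield is back to normal, go ahead with the Rhodococcus, starting with the one you can best spare.

If it's still blank, mix about 2 µg of last week's RNA with lysis buffer and ethanol and run it through a column. Getting most of it back means the trouble is upstream of the column. Getting nothing implicates the kit or ethanol, so borrow a working kit or use bead beating in TRIzol, again testing on E. coli first.

If you happen to have today's flow-throughs from the suspect wash in separate tubes, freeze them, as the RNA may be recoverable by precipitation. I'd also start a backup culture today, given how long Rhodococcus takes to grow.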